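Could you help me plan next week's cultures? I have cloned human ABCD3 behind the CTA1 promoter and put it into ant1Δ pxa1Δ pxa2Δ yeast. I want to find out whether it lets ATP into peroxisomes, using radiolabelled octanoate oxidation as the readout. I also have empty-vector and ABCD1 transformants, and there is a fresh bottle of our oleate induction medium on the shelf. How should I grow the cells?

Oleate induction is customary, but it risks a false negative: the resulting oleoyl-CoA apparently competes with ATP at ABCD3, even after washing. Your ABCD1 control prefers longer chains and would work regardless.

Preculture all three strains in selective 0.5% glucose for at least 24 hours, then grow them overnight at 28°C on 2% ethanol without fatty acids or Tween 80. They will retain enough β-oxidation for your assay. Compare ABCD3 with ethanol-grown empty vector. Because competition is only inferred, check whether adding oleate to parallel cultures shrinks the gain.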